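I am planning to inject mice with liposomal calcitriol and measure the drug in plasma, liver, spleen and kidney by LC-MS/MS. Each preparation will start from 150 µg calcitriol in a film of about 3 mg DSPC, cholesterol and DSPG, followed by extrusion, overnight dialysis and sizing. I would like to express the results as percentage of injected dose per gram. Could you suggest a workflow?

Change the DSPC to DOPC before you make anything. Your present recipe will leave roughly 3 µg of the 150 µg, or 2%, whereas DOPC leaves roughly 90 µg, or 60%. Size and zeta potential will give no warning, and exchanging DSPG for DPTAP will not help. Using the starting amount as your dose would make tissue percentages about fiftyfold too low, and the drug might be hard to distinguish from endogenous calcitriol.

1. Assay each batch before extrusion and after dialysis on a reversed-phase column at 252 nm. Loading is 100 times the later concentration over the earlier one.
2. Measure lipid, and confirm that the dose fits your approved injection volume and a tolerable lipid load.
3. Repeat the drug assay on injection day, as retention during storage has yet to be established.
4. Include a free calcitriol group, plus mice given matching empty liposomes to establish background.
5. Calculate 100 × background-corrected drug per gram ÷ (assayed stock concentration × injected volume).

Go ahead with DOPC, and fill the syringes according to that morning's assay.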